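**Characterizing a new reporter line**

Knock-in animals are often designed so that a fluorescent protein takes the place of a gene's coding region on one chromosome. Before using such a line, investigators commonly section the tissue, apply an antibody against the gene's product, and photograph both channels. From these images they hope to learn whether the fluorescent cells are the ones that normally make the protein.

First establish that the antibody ignores the reporter. Some constructs retain an undocumented, in-frame native fragment, and an antibody that binds it produces overlap wherever the reporter is expressed, rightly or wrongly. Compare the stain's subcellular location with that in wild-type tissue. Then sequence the actual insertion junction, translate it, and check any native residues against the immunogen. Test any fusion by expressing and staining it in other cells. If it is recognized, overlap is no evidence of fidelity. Validate instead with an independent readout, such as an in situ probe against RNA absent from the reporter transcript.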